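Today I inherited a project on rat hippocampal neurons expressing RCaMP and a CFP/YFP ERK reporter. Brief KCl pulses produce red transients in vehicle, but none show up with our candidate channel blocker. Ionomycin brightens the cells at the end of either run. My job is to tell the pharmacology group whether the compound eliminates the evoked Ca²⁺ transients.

I can't tell yet, because RCaMP's roughly micromolar Kd lets it register ionomycin while missing small transients. I'll put high-affinity YC-Nano50 alongside RCaMP in sister cultures, omitting the ERK reporter because their colors overlap. Cultures get matching pulses in vehicle or continuous blocker, and both indicators must track the vehicle pulses. Reversible, pulse-locked yellow/cyan rises exceeding buffer-only responses would mean that transients survive in these parallel cultures, though possibly smaller. Should YC-Nano50 stay flat too, I'll verify that it isn't saturated at rest before reporting none detectable.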